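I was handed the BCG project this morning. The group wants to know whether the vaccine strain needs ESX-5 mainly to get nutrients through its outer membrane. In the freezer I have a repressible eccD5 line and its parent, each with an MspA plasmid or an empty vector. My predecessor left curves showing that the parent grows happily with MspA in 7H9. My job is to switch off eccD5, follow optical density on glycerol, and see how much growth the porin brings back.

Those parental curves cannot clear the broth for me. A conditional ESX-5 line with MspA can be metal-sensitive even unrepressed, while its parent with MspA looks fine. My instinct is to drop copper, but the zinc in 7H9 can inhibit by itself, so I would still undercount rescue. I will weigh out a base without copper, zinc or iron, restoring 40 mg/L ferric ammonium citrate if everything struggles, and compare strains within that medium. Since I am extrapolating from one M. tuberculosis strain, which tolerates iron, I will also test each metal singly at its 7H9 concentration.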